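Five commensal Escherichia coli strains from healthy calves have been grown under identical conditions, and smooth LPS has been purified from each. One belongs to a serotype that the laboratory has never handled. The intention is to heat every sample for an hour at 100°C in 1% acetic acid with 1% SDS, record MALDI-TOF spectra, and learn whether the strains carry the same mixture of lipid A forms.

A molecule contributes to a lipid A peak only after it has been cut from the core. For any one form, approximately,

signal = amount × fraction released × fraction undamaged × detector response.

Reading signal differences as differences in amount thus assumes comparable release. Belonging to one species does not guarantee this, since a strain may require around four times the acid, SDS and heating time. The cause is unproven, and an unfamiliar serotype is only a hint.

Intact LPS gives almost no signal, so release must be measured separately for all five strains. Cleavage abolishes the O-antigen ladder on silver-stained SDS-PAGE, which gives, at equal loading,

fraction released ≈ 1 − (treated ladder intensity ÷ untreated ladder intensity).

A ladder weaker than a tenfold dilution of untreated LPS therefore implies about 90% release or more. If a pilot falls short, raise both reagents to 2% and, failing that, 4%, testing hourly over four hours at each level.

The undamaged fraction falls as treatment intensifies, so choose the mildest successful condition. Finally, a true profile should not depend on the release method. After escalating, hydrolyze independently purified LPS in 1 M acetic acid at 100°C for 1.5 to 4 hours, and check that the spectra agree.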